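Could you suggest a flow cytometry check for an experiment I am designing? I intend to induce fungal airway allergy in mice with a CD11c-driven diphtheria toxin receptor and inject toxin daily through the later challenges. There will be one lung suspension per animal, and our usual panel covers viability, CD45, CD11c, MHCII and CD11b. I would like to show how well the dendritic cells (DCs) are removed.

An MHCII+CD11c+ count adds conventional DCs to CD64+ inflammatory DCs. With daily toxin in Aspergillus-allergic Cd11c.DOG lung, the former decline and the latter increase, so neither total nor CD11b+ DCs fall. Check whether your line does likewise.

Extend your panel with XCR1, Mgl2 and CD64, gating out macrophages by MerTK and Siglec-F. Count XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs separately against wild types given the same fungus and toxin. If the first two decrease while the third increases, conclude that the toxin worked and present both movements.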